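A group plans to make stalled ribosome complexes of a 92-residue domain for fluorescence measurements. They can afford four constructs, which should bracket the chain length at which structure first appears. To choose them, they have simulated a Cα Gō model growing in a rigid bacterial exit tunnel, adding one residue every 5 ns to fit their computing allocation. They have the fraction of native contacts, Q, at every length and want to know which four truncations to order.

The 5 ns interval was set by the budget, with no reference to how quickly the chain moves along the tunnel. That could shift the apparent onset of structure, and all four constructs with it.

Consider how each Q value arises. A residue enters every interval τ, and earlier residues must diffuse outward to make room. If escape takes a time T, about T/τ residues arrive during that time. When this ratio is large, the chain can accumulate in the tunnel. Q counts native pairs that lie close together, so compression can raise it without any stable folding. Fast growth therefore need not delay the onset, as one might assume. It can bring it forward, making the chosen constructs too short.

It follows that τ must allow for transport as well as folding:

1. Fit the contact energy to the experimental folding free energy, since overly strong contacts can trap partly folded chains.
2. Preserve relative rates by starting from τ = real time per residue × (simulated refolding time / experimental refolding time).
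3. Release chains and time their escape to estimate T. As a rough guide, distrust any τ far below it.
4. Run 30 to 50 independent trajectories at both τ and 10τ, and compare mean Q, with uncertainties, at each length. This is the deciding step. Slow down until the profiles agree, and keep the shortest interval that passes.
5. If faster growth raises Q, check whether it puts more residues in the tunnel at equal length, and whether pausing growth or removing the ribosome eliminates the excess. Crowding is an inference from limited evidence, and no general correction factor is known.
6. Where Q stays low, create partial structure in the tunnel with stronger contacts, then restore the fitted energy. Rapid melting indicates instability rather than lack of time.

Then order two truncations on each side of the onset in the converged profile.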